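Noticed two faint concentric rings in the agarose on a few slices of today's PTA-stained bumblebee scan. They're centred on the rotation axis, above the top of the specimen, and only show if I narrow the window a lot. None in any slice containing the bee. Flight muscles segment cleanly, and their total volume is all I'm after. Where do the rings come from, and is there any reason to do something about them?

Those are ordinary ring artefacts, and there's no reason to do anything about them. A few detector pixels respond slightly differently from their neighbours, and because they stay put while the sample turns, each error reconstructs as a circle around the rotation axis. Uniform agarose and a narrow window make even tiny ones visible.

Yours lie outside the slices containing the bee, so they can't affect the flight muscle volume. If stronger rings ever cross a specimen, take a fresh flat field before rescanning. Today's scan is fine to measure as it is.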